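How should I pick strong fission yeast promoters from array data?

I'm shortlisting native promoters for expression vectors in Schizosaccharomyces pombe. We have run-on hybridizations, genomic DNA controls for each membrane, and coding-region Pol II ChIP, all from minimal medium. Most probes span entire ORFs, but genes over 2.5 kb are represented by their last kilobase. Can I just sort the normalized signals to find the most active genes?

The usual route is to divide by genomic DNA, level the jump between probe types and sort. That can leave a smooth length bias within each type, filling your shortlist with promoters that merely drive short genes. In budding yeast, normalized run-on falls with length more steeply than Pol II ChIP, and the excess is treated as a labeling artifact.

Take log2 of your DNA-normalized run-on and your ChIP, then z-score both over common genes. Keep the run-on log2 mean and standard deviation (SD). On each side of 2.5 kb, fit a lowess curve against ORF length for each assay, starting at a 20% span. At each gene's length, calculate:

bias = run-on curve − ChIP curve

corrected log2 rate = (run-on z − bias) × SD + mean

Sort on that, after checking that its length trend follows ChIP without an extra jump.

This rests on one budding yeast platform and assumes ChIP's trend is real. Plot 2^(bias × SD) to see your own fold error, and skip the adjustment if the curves coincide.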